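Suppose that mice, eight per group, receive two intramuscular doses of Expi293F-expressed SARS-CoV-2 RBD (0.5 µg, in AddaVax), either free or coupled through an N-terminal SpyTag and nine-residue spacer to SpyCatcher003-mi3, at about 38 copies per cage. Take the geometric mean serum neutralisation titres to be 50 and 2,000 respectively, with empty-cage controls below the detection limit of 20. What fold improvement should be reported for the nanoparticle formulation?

Report a 40-fold higher geometric mean neutralisation titre for the nanoparticle formulation, since 2,000 divided by 50 is 40.

The ratio of geometric means is the appropriate comparison because titres are measured by serial dilution and are usually analysed on a logarithmic scale. The groups share the RBD dose, adjuvant, route and schedule, so the difference can be credited to presentation on the cage. The empty-cage sera show that scaffold and adjuvant give no detectable neutralisation by themselves, and there is no background to subtract.

Could tagging the RBD and packing about 38 copies onto each particle have misfolded it or hidden important surfaces? Serious damage of that kind would lower the nanoparticle titre, because most potent neutralising antibodies against RBD recognise its folded shape. A titre of 2,000 shows that plenty of correctly folded antigen was accessible. That also fits the construction, since the N terminus lies away from the receptor-binding motif, the spacer provides flexibility, and only about two thirds of the 60 sites are occupied. Any minor masking is already part of the formulation's measured performance and calls for no correction.

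For the write-up, calculate a 95% confidence interval for the difference in mean log titre from the individual mice, and back-transform it to accompany the ratio. The result can then read: “After two 0.5 µg doses, RBD-mi3 elicited 40-fold higher neutralising titres than free RBD (geometric means 2,000 versus 50; eight mice per group).”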